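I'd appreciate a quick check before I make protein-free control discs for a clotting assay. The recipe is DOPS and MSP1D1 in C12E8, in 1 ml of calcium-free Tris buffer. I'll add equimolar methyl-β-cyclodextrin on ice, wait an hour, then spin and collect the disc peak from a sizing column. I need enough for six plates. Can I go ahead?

Change one step first. Your recipe strips away the solubiliser quickly while keeping everything else slow. In such a race, the molecular shuffling needed to make regular particles probably falls behind, however liquid the material is.

Cyclodextrin does the stripping here, and DOPS has to do the shuffling. On ice you will get a smaller, wider peak, shifted earlier, and may run short of good discs before the sixth plate.

DOPS needs more warmth for this method than its low melting point suggests. Put the mixture in a 30 °C block for 5 minutes before the addition, then add the cyclodextrin in one go and mix straight away. Replace the hour with 15 minutes in the block, which should be ample, since about ten is enough to give a sharp peak. Save the cold for afterwards, when you spin at 100,000 × g for 20 minutes and run your column.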